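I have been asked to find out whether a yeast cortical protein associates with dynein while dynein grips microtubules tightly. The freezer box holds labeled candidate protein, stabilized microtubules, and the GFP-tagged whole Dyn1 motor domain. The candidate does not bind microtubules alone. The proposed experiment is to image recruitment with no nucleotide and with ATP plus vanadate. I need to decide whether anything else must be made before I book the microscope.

Could my dynein be stuck in the wrong state? That worry applies to short stalk fragments fused to seryl-tRNA synthetase, where the junction sets the helix alignment and four extra residues can favor weak binding. I have the whole motor domain, so its stalk is intact and nucleotide controls the state. I need no graft or cross-link. I will book the microscope, use no nucleotide for strong binding and ATP plus vanadate for weak binding, and compare recruited candidate against microtubule-bound motor.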